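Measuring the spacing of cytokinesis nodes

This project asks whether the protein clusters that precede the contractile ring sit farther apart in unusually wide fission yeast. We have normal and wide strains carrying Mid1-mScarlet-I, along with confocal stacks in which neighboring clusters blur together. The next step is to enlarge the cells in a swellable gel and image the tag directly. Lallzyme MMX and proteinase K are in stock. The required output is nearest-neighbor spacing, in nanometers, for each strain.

Spacing equals measured distance divided by expansion factor, so it is only meaningful if cells swell evenly. We keep proteinase K minimal to spare the tag, and Lallzyme's contaminating protease appears to supply the remaining homogenization. Blocking it can leave small or warped cells and create false strain differences.

1. Fix for 10 minutes in 3.2% paraformaldehyde with 0.1% glutaraldehyde. Wash in PBS, then twice in citrate/phosphate, pH 5.8, containing 1.2 M sorbitol for osmotic support.
2. Digest about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C, confirming the dose for each lot. **Add no PMSF or other inhibitor. Protect the tag by withholding detergent**, since prior permeabilization costs signal and may expose it to the enzyme.
3. Wash twice in PBS with 1.2 M sorbitol, incubate overnight in that buffer with 0.1 mg/ml Acryloyl-X, and wash. This lets proteins attach to the gel.
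4. Polymerize with 0.05% fresh glutathione, which scavenges damaging radicals. Higher amounts weaken the gel.
5. Assay proteinase K on casein, using Folin reagent at 660 nm against tyrosine standards, because labels can overstate activity. Divide the target dose by the active fraction.
6. Homogenize at 3 U/ml measured activity for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Swell in water.
7. Verify that cell width and nuclear diameter both grow about fivefold, because a swollen gel can contain unswollen cells. Only then divide node distances by each strain's measured factor.

The inhibitor warning rests on qualitative evidence from one laboratory. You can check it by processing a spare aliquot with PMSF. Whenever wall digestion changes, find the lowest proteinase K dose that gives uniform swelling again.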